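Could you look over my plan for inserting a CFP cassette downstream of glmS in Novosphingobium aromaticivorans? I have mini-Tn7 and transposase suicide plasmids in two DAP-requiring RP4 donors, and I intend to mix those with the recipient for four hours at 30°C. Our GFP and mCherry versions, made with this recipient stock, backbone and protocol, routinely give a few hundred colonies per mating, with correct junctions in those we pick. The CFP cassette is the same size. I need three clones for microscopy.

Go ahead with your three-strain mating. It can fail outright in wild-type Rhodobacter sphaeroides and give low, variable yields in Novosphingobium. Where recovery is inadequate, an extra conjugal helper strain is worthwhile, and in Rhodobacter so is expressing transposase in the recipient beforehand. But your own stock and protocol already deliver hundreds of colonies with equivalent constructs, and you need three. Neither addition is called for.

Grow and wash the two donors and the recipient, and combine them in your usual proportions. Pellet the cells, spot them on antibiotic-free agar containing DAP, and incubate for four hours at 30°C. Resuspend the spot in 1 mL, then spread dilutions and the concentrated remainder on selective agar without DAP, which eliminates the donors.

Streak out about six colonies and confirm the glmS junction by PCR. Check CFP fluorescence against the untagged parent, and compare their growth in the medium you will use for imaging. If the three clones must be independent, set up three spots and keep one verified clone from each.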